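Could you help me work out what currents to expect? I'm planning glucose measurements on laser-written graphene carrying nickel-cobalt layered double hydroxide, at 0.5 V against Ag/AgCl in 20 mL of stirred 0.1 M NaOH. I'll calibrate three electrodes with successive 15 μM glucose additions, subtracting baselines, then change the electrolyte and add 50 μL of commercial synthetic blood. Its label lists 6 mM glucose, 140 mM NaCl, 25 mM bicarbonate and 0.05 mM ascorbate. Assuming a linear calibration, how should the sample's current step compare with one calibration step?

The comparison starts with the dilution. Adding 50 μL to 20 mL dilutes the sample about 400-fold, so 6 mM glucose becomes 15 μM, the same as one calibration addition. The volume change is only 0.25%.

Ascorbate is the obvious competitor because it oxidises readily at 0.5 V. However, it reaches only about 0.125 μM, against 120 times as much glucose. With a similar response per mole it would add roughly 1%, and it would need to be about twelve times as responsive to add 10%. That is unlikely on a good glucose catalyst.

The salts could alter the alkalinity or the surface on which the nickel and cobalt oxyhydroxides depend. Yet 1.25 μmol of bicarbonate consumes only about 0.06% of the 2,000 μmol of hydroxide. Chloride reaches 0.35 mM, nearly 300 times less than hydroxide, and is not oxidised at this potential. Neither should appreciably change the sensitivity.

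Glucose could also run down during the measurement. Each addition supplies 0.3 μmol, equivalent to about 58 mC for a two-electron oxidation. An illustrative current of 10 μA would consume roughly 1% per minute, whereas mixing takes seconds, so a promptly read plateau is barely affected.

The sample should therefore give essentially the same baseline-subtracted step as one 15 μM calibration addition on the same electrode, with ascorbate adding roughly 1%, probably within the measurement scatter. The baseline should be allowed to settle in the fresh electrolyte, with stirring and immersed area unchanged.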